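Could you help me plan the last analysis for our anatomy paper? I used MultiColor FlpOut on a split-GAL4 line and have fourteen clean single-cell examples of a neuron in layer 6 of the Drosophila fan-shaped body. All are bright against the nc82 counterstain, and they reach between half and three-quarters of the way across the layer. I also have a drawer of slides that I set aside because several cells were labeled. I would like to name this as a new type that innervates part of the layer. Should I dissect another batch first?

Spend that effort on a second driver. A line can apparently truncate the neurons it labels, so another batch could just repeat the defect. Brightness cannot show that a cell grew normally. The evidence for this effect is limited and its frequency is unknown, so test your own line.

1. Divide each arbor's width by the layer's width and locate its edges against nc82. Variable endpoints that ignore boundaries are suspicious, although consistent ones prove nothing about normal growth.
2. Open that drawer and compare any known types with the same types in other lines. Shortening of several types only in your line implicates the line.
3. Label your target with a driver sharing neither hemidriver, using the same reporter and protocol, or find it in electron microscopy from another genotype. Match it by soma, tract and other arbors.
4. Accept partial coverage if it recurs there. If the cell spans the layer, use the full extent.

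Without confirmation, report fourteen cells from one line, call the form putative and possibly an underestimate, and hold off naming it.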